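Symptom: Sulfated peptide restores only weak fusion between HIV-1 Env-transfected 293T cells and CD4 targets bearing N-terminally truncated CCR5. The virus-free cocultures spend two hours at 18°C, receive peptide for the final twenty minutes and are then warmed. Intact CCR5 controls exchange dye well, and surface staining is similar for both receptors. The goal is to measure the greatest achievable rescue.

The usual practice of adding peptide near the end of a cold incubation leaves too little time for assembly. Peptide binds quickly, but the receptor engagement that follows apparently takes hours and proceeds poorly at 18°C.

To correct this, supply 200 μM peptide at mixing and leave it in. Incubate for two hours as warm as possible without fusion, usually around 27°C, followed by two hours at 37°C. Reserve 18°C for intact CCR5. Gains vary with Env and are not widely established, so run your old schedule alongside.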